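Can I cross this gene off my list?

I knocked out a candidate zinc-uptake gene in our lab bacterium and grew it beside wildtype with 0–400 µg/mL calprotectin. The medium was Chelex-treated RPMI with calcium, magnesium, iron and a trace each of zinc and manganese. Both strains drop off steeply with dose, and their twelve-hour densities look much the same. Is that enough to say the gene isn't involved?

Calling this a negative could discard a real zinc transporter. Calprotectin takes away manganese too, and wildtype gains little from better zinc uptake while it is starving for another metal. Your curves could overlap whatever the gene does.

**Repeat the main titration with excess manganese and no added zinc.**

1. Give your Chelex-treated RPMI 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, plus enough MnCl₂ for 25 µM in the finished wells. Drop the zinc supplement so that cells compete for the residue.
2. Check the manganese margin. Your top dose is 400/24, or about 17 µM heterodimer, and each heterodimer holds one manganese.
3. Combine four volumes of medium with one of calprotectin in 20 mM Tris pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Keep your dose range.
4. Dilute overnight cultures 1:20 into unsupplemented Chelex-treated RPMI, wait an hour, and inoculate wells at 1:50.
5. Alongside, run controls with neither metal, with 25 µM zinc only, and with both.
6. Look over the raw curves, then divide growth at 10–12 hours by the no-protein value for that strain and medium. Quote an IC50 only if the fit converges. Add minimal zinc only if a strain cannot grow in the manganese medium even without calprotectin.

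You are looking for a mutant that lags with manganese alone and catches up with zinc. Rescue alone proves little, since excess zinc also fills calprotectin's manganese site. Confirm in rich medium with about 10–25 µM TPEN, including zinc rescue and a complemented strain.

The support for this recipe is narrow, other labs have had mixed results, and the minimum useful manganese level is unknown. Pilot the doses, timing and manganese tolerance yourself. Don't use this setup to assess manganese uptake or calprotectin's overall potency.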